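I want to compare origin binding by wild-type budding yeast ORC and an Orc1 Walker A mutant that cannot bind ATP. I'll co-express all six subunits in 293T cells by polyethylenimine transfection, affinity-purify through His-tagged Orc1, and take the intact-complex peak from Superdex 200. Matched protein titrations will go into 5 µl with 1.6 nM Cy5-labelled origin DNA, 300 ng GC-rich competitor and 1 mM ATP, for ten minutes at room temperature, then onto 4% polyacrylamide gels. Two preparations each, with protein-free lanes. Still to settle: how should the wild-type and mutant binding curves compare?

Picture ourselves as a yeast ORC being assembled in a human cell. We have all five partners available alongside Orc1, but we meet foreign chaperones and kinases. Could that spoil our origin recognition? It would have to alter the DNA-binding surface in most molecules. That specificity is built into the yeast subunits, including the Orc4 insertion helix, and needs no yeast-specific modification or additional partner. Selecting the intact peak also removes most aggregates and loose subunits, so a major change is unlikely.

During purification we may lose bound nucleotide, but then we enter 1 mM ATP, with magnesium in the usual binding buffer. As wild type, we load ATP at Orc1 and close around the origin, comfortably within ten minutes. Origin binding suppresses our ATP hydrolysis, so we stay bound, and the gel's caging helps preserve the complex during the run. As the mutant, we can still assemble, but cannot adopt that ATP-dependent grip.

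Could the mutant's nonspecific binding hide the difference? It would have to choose the probe despite roughly 90 µM base pairs of competitor, hundreds of times the probe's total. We would expect that only at the highest protein concentrations.

So wild type should give a discrete shift and a saturating curve, with a midpoint roughly in the low to tens of nanomolar. The mutant should remain near baseline over that range, with perhaps weak smearing at the top. We would report the wild-type affinity as apparent, allowing for competitor and probe depletion, and give only a lower bound for the mutant's dissociation constant.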